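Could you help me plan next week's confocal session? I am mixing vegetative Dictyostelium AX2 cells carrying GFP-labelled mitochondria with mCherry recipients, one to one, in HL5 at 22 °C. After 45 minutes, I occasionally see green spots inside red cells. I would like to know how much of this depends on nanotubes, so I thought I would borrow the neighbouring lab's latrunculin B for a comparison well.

Put 50 µM cytochalasin D in your comparison well for the full 45 minutes. Latrunculin B at 10 µM disrupts actin yet gives Dictyostelium about 25 times as many tubes, so it would make a misleading baseline.

Borrow it anyway for two checking wells, one with latrunculin alone and one with both drugs, because this control has had little testing. Match DMSO everywhere and image live. Expect many tubes with latrunculin alone and essentially none wherever you added cytochalasin. If so, report vehicle minus cytochalasin as cytochalasin-sensitive mitochondrial transfer.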